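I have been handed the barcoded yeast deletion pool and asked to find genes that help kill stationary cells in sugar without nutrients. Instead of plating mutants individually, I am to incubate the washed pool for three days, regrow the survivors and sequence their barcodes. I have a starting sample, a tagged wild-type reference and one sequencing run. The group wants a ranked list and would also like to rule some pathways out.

Most people would reach for 2% glucose and sequence deeply. But barcodes only report who survived, and at that dose, 110 mM, a mutant can lose a nearly thousandfold advantage it would have had at a lower, equally lethal dose. Extra reads cannot bring it back.

So I will first plate wild type after exposure to 0, 2, 4, 6, 8, 10, 20 and 110 mM, matching the pool's age, density and incubation. I want the first dose where killing flattens while colonies remain countable. It may be 10 mM, but that expectation rests on one background.

Then I will split replicate pools among that dose, 110 mM and no glucose, using enough volume that survivors still represent the library. Starting and final samples get identical regrowth. My score is log10 of each mutant's final-to-initial read ratio divided by the reference's ratio, compared between doses with confidence intervals.

I must check that glucose remains and confirm hits individually by plating. I will not cross off any pathway using only the high-dose flask.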